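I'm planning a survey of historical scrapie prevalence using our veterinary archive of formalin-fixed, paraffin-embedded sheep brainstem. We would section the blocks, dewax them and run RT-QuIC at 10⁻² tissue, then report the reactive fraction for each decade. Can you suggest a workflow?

Each signal reflects substrate aggregating, with or without seeds from that sheep. Some negatives react at 10⁻² to 10⁻³ in one assay of embedded human brain, although this is reportedly rare in fixed deer brainstem. Sheep therefore need checking.

First exclude carry-over by defacing and sampling with separate fresh blades, recutting questionable samples likewise. Then titrate scrapie positives against dozens of matched negatives, with 10⁻⁴ as a provisional choice that may miss weak cases. Survey at whichever dilution separates them best, going more concentrated if your controls support it.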